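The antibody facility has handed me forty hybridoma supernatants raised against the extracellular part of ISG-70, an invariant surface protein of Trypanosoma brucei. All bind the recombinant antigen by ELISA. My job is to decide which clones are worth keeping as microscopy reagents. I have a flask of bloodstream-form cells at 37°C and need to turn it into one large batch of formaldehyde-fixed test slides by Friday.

I must get the cells ice-cold before fixing them. Otherwise I could discard good clones, because warm fixation seems to seal the variant surface glycoprotein coat over ISG-70, and Triton won't restore access.

I'll add five volumes of ice-cold PBS (pH 7.5) containing 10 mM glucose and 40 mM sucrose, spin at 4°C, and wash cold. The resuspended cells get an equal volume of cold 6% paraformaldehyde for 10 minutes at 0°C. This effect isn't established for every antibody, so I'll check my shortlisted clones at both temperatures.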